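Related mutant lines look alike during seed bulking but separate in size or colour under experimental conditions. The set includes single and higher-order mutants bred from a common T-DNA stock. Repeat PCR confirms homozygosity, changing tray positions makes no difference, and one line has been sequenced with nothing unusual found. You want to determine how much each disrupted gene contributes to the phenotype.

The lines may differ by a large rearrangement next to their common insertion. PCR confirms only that the insertion is there and the intact allele is gone. A stock that passes this test can still contain several structural versions, and each cross or single-plant selection may fix a different one. Tight linkage is no protection against a mixture that already exists, and structure might also change during breeding. Bulking conditions can conceal the effects, so the essential step is to inspect every line directly.

1. Identify the plant that founded each line, and take material from the generation used in the experiment.

2. Sequence each line with long reads and assemble its insertion region independently.

3. Plot windowed coverage, relative to the genome-wide median, for several hundred kilobases in both directions. Do this even if the assembly looks clean, since a duplication exceeding the read length can be missed. In diploids, the baseline is near 1, rising to about 1.5 for a heterozygous duplication and 2 for a homozygous one. Determine breakpoints and orientation from split reads.

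4. Follow up any variant with breakpoint PCR or a copy-number assay on individuals from all lines and the source stock. The chance of finding a type at frequency p among n random plants is 1 − (1 − p)^n. For a frequency of 5%, 59 plants give about 95%.

5. Raise the source stock under the experimental conditions and score each plant. Distinct classes point to hidden variation.

6. Recreate the decisive genotype using an independent allele of the shared gene. Check that the phenotype recurs, and test whether it cosegregates with any variant.

Elevated expression across adjacent genes supports a dosage effect without identifying the responsible gene, and a variant might also interact with the knockout. Evidence for this problem is limited and gives no estimate of its frequency. List any line you have not examined as homozygous for the insertion, with its flanking structure undetermined.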